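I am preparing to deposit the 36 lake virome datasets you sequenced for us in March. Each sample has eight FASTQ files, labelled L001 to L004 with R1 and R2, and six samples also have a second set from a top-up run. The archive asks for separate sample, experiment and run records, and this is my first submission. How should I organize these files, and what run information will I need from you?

Create one study (BioProject), 36 samples and one experiment per library, so 36 experiments if the top-ups reused the original libraries. L001 to L004 are lanes, and R1 and R2 are the paired reads. I'd register each lane pair as a run under its experiment, giving 144 runs, or 168 if all six top-ups also used four lanes. A remade library or different instrument model needs a new experiment under the same sample.

From us, you'll need the instrument model, read lengths, library kit, insert size, any amplification, run dates and flow cell IDs, whether adapters were trimmed, and confirmation of which libraries were topped up. Send us your project number and sample list to request these together. For shotgun DNA viromes, the usual entries are strategy WGS, source METAGENOMIC, selection RANDOM and layout PAIRED. You supply collection dates, coordinates, depths and filtration details, with "freshwater metagenome" as a suitable organism.

Build a spreadsheet with one row per file pair, listing sample, library, flow cell, lane, filenames and MD5 checksums. Top-up files often have the same names as the originals, so add the flow cell ID before putting them in one folder. Upload the gzipped reads without further trimming, and set a release date that allows for publication.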